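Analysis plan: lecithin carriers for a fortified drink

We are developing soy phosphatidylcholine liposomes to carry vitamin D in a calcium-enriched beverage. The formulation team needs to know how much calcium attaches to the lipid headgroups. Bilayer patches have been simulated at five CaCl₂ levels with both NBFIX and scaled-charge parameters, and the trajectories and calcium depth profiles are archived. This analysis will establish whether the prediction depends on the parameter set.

The primary outcome will be directly coordinated calcium per lipid. Depth profiles could suggest false agreement, because ions that NBFIX keeps from touching lipids can remain hydrated among the headgroups.

We will tally ions within a periodic distance of 0.325 nm of any phosphate or ester carbonyl oxygen, once each per frame, then divide the mean by the total lipid number. Models will be compared at equal bulk concentration, calculated as 55.5 M times the calcium-to-water ratio in the most distant water. We anticipate substantially lower values from NBFIX.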